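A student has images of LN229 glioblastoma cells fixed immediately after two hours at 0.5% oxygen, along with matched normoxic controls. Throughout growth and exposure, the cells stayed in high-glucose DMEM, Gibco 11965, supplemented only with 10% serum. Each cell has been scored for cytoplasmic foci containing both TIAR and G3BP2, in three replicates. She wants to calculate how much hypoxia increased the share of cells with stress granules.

Each cell scores positive or negative, so k positives among N cells estimate the granule-bearing fraction, p = k/N. Normoxic cells supply the background, making the increase p(hypoxia) − p(normoxia).

This difference can understate the cells' capacity to respond when the medium contains sodium pyruvate, which can block hypoxic granule formation. However, DMEM 11965 is formulated without pyruvate, and 10% serum is acceptable for this assay. No medium switch or repeat is needed. She should calculate the difference for each replicate and report its mean and spread in percentage points.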